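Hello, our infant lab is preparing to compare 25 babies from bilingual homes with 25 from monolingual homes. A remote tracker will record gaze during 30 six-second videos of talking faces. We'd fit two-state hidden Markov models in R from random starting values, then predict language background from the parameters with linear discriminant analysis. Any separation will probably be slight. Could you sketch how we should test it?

I would make repeated fitting part of the test. In two-second gaze on film stills, the random seed moves accuracy a few percentage points and flips weak significance when three-state SMAC with HMM models are scaled within condition, reduced to one component and classified by discriminant analysis. I can't assume that carries over to infants, videos and R. If it does, one fit could mislead you in either direction, and shuffling its labels would not tell you.

1. Hold out one baby at a time. Estimate scaling, any components and the classifier from the others, using common scaling for both groups.
2. Register ten seeds and refit every model with each.
3. Cross-validate each using true labels and an identical set of 2,000 shuffles by baby.
4. If shuffled scores are well over 50%, check preprocessing, drop features and rerun.
5. Report all mean accuracies, shuffled accuracies and p values. Compare median accuracy across videos with shuffled medians as well.

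Go forward if the verdicts match and seed differences are small beside the margin over chance. Otherwise, look into videos scoring far below chance, and write up mixed verdicts as fragile evidence.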